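Dear student,

When a thawed protein's light scattering stops rising, it is tempting to declare the protective additive a success. Almost all the protein may nevertheless have aggregated, because halting the growth of clumps takes much less additive than preventing them.

Oxygen uptake can mislead too. Add the electron-transfer enzyme ETF:QO to finished vesicles and they consume oxygen, yet make ATP poorly, probably because protons leak. In each case a modest achievement is mistaken for a larger one. Consider your proposal in that light.

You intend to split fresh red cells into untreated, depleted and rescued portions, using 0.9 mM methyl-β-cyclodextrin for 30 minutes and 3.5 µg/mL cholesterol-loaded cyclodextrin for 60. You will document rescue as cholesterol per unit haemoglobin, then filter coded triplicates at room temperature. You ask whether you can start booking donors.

You too would be crediting a whole recovery on evidence of one part. Your cholesterol ratio is the quiet trace or the oxygen uptake, and a reorganized membrane is the harder achievement. If the "rescued" cells filter badly, you could wrongly abandon cholesterol as an explanation.

Expect them to filter badly: this treatment replenishes cholesterol without bringing back its domains at the cell rim. Before booking anyone, arrange live confocal imaging of all three portions with the cholesterol probe mCherry-D4 (0.55 µM, 25 minutes, 20 °C). Count domains and calculate the fraction at the rim, setting tolerances beforehand from untreated replicates. If only content and central domains recover, report precisely that.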